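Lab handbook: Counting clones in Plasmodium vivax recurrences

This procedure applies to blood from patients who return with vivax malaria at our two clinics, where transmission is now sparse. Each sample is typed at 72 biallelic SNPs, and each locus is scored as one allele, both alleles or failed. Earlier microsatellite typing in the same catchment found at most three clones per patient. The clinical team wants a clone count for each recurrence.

1. In THE REAL McCOIL's categorical method, set maxCOI to 3, matching the microsatellites, and start M0 within it. At low transmission, generous caps can give single-clone samples very high estimates despite no heterozygous calls.
2. Flag high estimates with little heterozygosity. Samples rich in missing or minor-allele calls are especially vulnerable.
3. Rerun with other caps and starting values, because this advice rests on simulations and may transfer imperfectly to vivax. Jumps in homozygous samples indicate artifacts.
4. Raise the cap if samples reaching it have heterozygosity supporting more clones, since low caps hide complex infections.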